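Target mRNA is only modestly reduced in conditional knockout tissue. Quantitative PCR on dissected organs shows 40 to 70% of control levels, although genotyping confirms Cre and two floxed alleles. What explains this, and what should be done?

Most likely the organ contains many cells that express the gene but never express Cre, masking a good knockout.

1. To test for dilution, sort the targeted cells using a Cre reporter and repeat the qPCR, or stain sections with an antibody or exon-specific probe.
2. Your assay may detect a stable transcript lacking the floxed exon. Put one primer inside that exon, which is the quickest check, and look for truncated protein.
3. Recombination may be incomplete, since routine genotyping does not measure it. Quantify the remaining floxed allele in DNA from sorted cells. If it persists, use flox/null animals, a stronger driver or, for CreER, more tamoxifen.

Run a PCR for the deleted allele on both organ and ear DNA too, because unnoticed germline deletion can lower expression in your controls.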